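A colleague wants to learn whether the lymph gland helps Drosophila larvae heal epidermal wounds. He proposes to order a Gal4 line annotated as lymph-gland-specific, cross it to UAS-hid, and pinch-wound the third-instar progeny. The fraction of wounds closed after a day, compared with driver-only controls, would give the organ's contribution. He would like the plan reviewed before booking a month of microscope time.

The healing comparison needs living larvae lacking just that organ, which an annotation cannot promise. Four catalogued salivary gland drivers, AB1, C147, T155 and 34B, yield no surviving larvae with hid, although unheated third-chromosome hsp70-Gal4 removes those glands and permits pupariation.

He should first cross his line to UAS-GFP.nls alone and search for fluorescence outside the lymph gland, since hid can eliminate that evidence. A parallel cross with hid and reporter must show organ loss and enough survivors through the healing period. He should book the microscope if both pass, and otherwise switch drivers.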